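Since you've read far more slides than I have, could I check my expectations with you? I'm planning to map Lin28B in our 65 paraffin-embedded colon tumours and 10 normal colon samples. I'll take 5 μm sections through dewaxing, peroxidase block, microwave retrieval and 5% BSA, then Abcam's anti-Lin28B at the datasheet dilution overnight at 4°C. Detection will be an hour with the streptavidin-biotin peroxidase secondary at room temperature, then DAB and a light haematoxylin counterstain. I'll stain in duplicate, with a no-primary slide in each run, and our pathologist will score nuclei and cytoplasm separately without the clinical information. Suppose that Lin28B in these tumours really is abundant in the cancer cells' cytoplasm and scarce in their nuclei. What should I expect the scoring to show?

The scoring will follow the true distribution provided that the brown product mainly marks Lin28B. One way this could fail is antibody cross-reactivity, which a no-primary slide cannot reveal. To reverse the result, however, the antibody would have to recognise a nuclear antigen strongly enough to rival an abundant cytoplasmic target. Nothing given suggests that. The most obvious candidate, Lin28A, is itself mainly cytoplasmic, so recognising it would affect attribution of the signal more than its location. Ordinary non-specific binding at the datasheet dilution is more likely to add a faint haze than convincing nuclear staining.

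Endogenous biotin is another consideration, because heat retrieval can expose it in colonic epithelium and tumours, and BSA does not block it. It gives granular cytoplasmic staining with streptavidin detection, which could inflate weak scores or make normal mucosa look positive. It would not move the signal into nuclei, and it would have to be strong to compete with abundant Lin28B. Background on that scale should show on no-primary slides of the same tissue, so an avidin-biotin block or polymer detection is needed only if those slides turn brown.

The expected result is therefore predominantly cytoplasmic staining in the cancer cells, with moderate to strong cytoplasmic scores and negative or weak nuclear scores. Most nuclei should appear blue within brown cytoplasm, with an occasional tint where cytoplasm overlaps them in a 5 μm section. Intensity will vary among the 65 tumours with expression and fixation, and the no-primary slides should be essentially blank. Normal colon will probably stain more weakly, although that does not follow from the supposition about the tumours. The planned method should show the distribution as it is.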